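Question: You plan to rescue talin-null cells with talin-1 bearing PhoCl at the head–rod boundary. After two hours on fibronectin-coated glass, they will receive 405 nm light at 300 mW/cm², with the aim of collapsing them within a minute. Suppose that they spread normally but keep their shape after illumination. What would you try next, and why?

Model answer: The approach presumes that a switch will open quickly inside a force-bearing host. If that premise is wrong, driving it harder adds damage without testing the host's function.

Raising the power here might produce a few retractions, probably from injury, that would be mistaken for success. Prolonged exposure near 1,000 mW/cm² still gives no collapse, and neither does substituting PhoCl2c. The reason is unknown, but talin's tension evidently doesn't ensure useful release.

I would change to the noncovalent AsLOV2-Zdk2 pair, which bears comparable forces for minutes in darkness. I would coexpress residues 1–447 fused to mCherry–AsLOV2 with Zdk2–YPet fused to the remainder, using V416L so that fewer links reform between pulses. After confirming rescue, I would pulse at 458 nm and about 3 mW/cm², expecting collapse within tens of seconds and no response from a light-insensitive control.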